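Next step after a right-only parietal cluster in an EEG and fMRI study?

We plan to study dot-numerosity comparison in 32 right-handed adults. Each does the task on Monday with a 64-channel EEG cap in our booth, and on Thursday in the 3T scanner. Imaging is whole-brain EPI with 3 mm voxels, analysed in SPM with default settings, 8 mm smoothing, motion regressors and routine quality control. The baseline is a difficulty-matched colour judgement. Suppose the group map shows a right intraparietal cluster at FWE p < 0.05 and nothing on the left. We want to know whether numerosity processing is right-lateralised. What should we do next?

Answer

Your map would tell you that the right side crossed a threshold and the left didn't. Those two effects could still be nearly identical, with one just above the line and the other just below. Lateralisation is a claim about their difference, which that map never tests.

Could the hemispheres differ for some duller reason? Right-hand button presses drive left sensorimotor and nearby parietal cortex, but provided both tasks use the same responses, that largely subtracts out. Anatomy also differs, as the intraparietal sulci aren't perfect mirror images. With 8 mm smoothing and reasonably generous regions, a small mismatch shouldn't decide the outcome, though it argues against comparing single mirrored voxels.

Everyone also reaches the scanner having practised on Monday. That could change overall activation or loosen the difficulty matching, but both hemispheres belong to the same practised person, and your scanner behaviour will show whether the tasks stayed matched. Nothing from the EEG cap will linger until Thursday. Nor would the EEG settle the question, since scalp asymmetries depend on how the sources are oriented as well as how strong they are.

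The baseline deserves more thought. Matching difficulty controls general effort, but judging number may spread attention across the dots more than judging colour does, and spatial attention itself leans rightward. How much that matters depends on your colour task. If it also requires pooling over the whole array, the concern is small. Otherwise it limits what you can call any asymmetry you find.

I would next take mirrored left and right intraparietal regions defined independently of your map, extract each participant's numerosity-minus-colour estimate, and run a paired test of right against left, reporting the confidence interval. Don't use the significant cluster as the region, because selecting it builds in a rightward advantage. I'm very confident this is the right step, and it needs no new scanning. A reliable difference would support right-lateralisation relative to your colour judgement.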